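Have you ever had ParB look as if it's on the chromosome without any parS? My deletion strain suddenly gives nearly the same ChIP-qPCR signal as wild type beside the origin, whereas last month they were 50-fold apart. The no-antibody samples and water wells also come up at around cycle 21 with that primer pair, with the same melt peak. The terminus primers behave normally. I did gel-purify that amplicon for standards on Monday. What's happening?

This is almost certainly carryover of the amplicon you purified on Monday. Water can't give a ChIP signal, and the matching melt peak and normal terminus reactions point to that one product. At cycle 21 it can swamp the real signal and make both strains look alike, so this run says nothing about binding without parS.

The likeliest sources are the origin primers, then shared water, mix or pipettes, and finally the ChIP samples themselves.

1. Discard the working primers and opened reagents. Clean the bench, racks and pipette exteriors with fresh 10% bleach, followed by water, as ethanol won't destroy DNA.
2. Run water controls with fresh reagents, filter tips and pipettes that haven't handled product. Test the primer stocks here, and reorder if in doubt. Blanks should be negative or later than about cycle 35.
3. Once the blanks are clean, rerun the no-antibody and deletion samples. If the no-antibody samples still come up early, the eluates are contaminated, so repeat the ChIP with fresh buffers.
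4. If it persists, use a nearby primer pair outside the old amplicon. That should also rescue your existing samples.

From now on, keep concentrated product away from the setup area and use diluted genomic or input DNA for standards. A dUTP/UNG mix helps prevent future carryover, but won't remove product made with ordinary dTTP.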